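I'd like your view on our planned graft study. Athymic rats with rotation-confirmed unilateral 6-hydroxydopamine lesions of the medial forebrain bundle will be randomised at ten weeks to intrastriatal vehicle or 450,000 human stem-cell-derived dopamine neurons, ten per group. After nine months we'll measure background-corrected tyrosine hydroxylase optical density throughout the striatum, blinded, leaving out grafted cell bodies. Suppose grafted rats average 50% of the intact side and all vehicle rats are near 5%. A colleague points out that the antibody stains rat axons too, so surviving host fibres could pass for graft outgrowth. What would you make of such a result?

Your colleague is right that the antibody cannot distinguish rat from human axons, but your vehicle group measures how much the host contributes. Those rats have the same lesions and the same nine months for spontaneous recovery, and all sit near 5%. For spared fibres to explain 50%, randomisation would have had to put much weaker lesions almost exclusively in the graft group, which is very unlikely.

What vehicle doesn't control for is host sprouting, or recovery of tyrosine hydroxylase expression, induced by the graft itself. That could add a little, but it would have to raise the residual signal roughly tenfold across the striatum. A near-complete medial forebrain bundle lesion kills most of the parent neurons, and by ten weeks degeneration is essentially over, leaving little to rescue. Meanwhile, you have placed many dopamine neurons directly in the target and given them ample time to extend axons. Excluding their cell bodies also keeps dense somatic staining from inflating the average.

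I would read the result as substantial graft-derived reinnervation, with staining about 45 percentage points above the lesion baseline. Co-staining a few sections for human-specific NCAM would confirm the fibres' origin directly, but I wouldn't expect it to change the conclusion.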